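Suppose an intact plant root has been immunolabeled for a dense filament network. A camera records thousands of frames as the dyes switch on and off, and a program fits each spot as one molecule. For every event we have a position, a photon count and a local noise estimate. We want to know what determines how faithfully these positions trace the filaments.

Let M dyes occupy one diffraction-limited area, each on for a fraction f of the time. Assuming independence, a blink is isolated with probability approximately exp(−Mf). Since f never reaches zero, heavy labeling defeats single-emitter fitting.

Even an isolated blink has position variance

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²),

with s the point spread function's standard deviation, a the pixel size, N the event's photons, and b the background noise in photons per pixel. Walls restrict TIRF, so out-of-focus dye is excited and increases b² without increasing N. Removing dye thus improves both isolation and precision, until labels become too sparse to trace filaments.

It follows that we should minimize σ subject to continuity. Fix the primary near 1 µg/mL, stain with secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, and keep the most precise unbroken reconstruction. Expect roughly 0.04-0.1 µg/mL, whereas the conventional 1-10 µg/mL may yield only haze. The equations do not supply that range, and practical results are mixed, so confirm it in your tissue.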